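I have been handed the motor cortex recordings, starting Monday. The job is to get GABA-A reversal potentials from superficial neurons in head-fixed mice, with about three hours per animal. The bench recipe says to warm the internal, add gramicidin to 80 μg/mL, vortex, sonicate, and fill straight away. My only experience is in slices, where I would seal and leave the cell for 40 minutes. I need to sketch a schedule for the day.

My old habit would cost me an extra half hour per dud. With this warm, fresh mixture, cells that will work should open within about 10 minutes, and anything still above 100 MΩ apparently never comes good.

So I will start a stopwatch at each seal and track series resistance with −10 mV steps, dividing 10 by the peak in nA. If it exceeds 100 MΩ at 10 minutes, I will swap pipettes, however tempting the drift looks. That limit is only bench experience, so I will plot my first attempts to see whether successes finish comfortably inside it.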